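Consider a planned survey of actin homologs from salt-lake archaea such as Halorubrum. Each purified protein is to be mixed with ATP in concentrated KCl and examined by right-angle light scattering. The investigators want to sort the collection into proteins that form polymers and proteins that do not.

An actin can pellet with ATP and still give no scattering signal. This is known for Halobacterium Salactin in 2.9 M KCl, where scattering with added PEG yields critical concentrations near those from PEG-free pelleting. For related proteins, that recipe is the first thing to try, with pelleting as the check. Mix a concentration series with 17.6% PEG 8000 and 3 mM MgATP, incubate for three hours at 37 °C, and read at 90° and 315 nm against matched ADP and protein-free controls. Give every apparently inactive homolog this test before classifying it.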